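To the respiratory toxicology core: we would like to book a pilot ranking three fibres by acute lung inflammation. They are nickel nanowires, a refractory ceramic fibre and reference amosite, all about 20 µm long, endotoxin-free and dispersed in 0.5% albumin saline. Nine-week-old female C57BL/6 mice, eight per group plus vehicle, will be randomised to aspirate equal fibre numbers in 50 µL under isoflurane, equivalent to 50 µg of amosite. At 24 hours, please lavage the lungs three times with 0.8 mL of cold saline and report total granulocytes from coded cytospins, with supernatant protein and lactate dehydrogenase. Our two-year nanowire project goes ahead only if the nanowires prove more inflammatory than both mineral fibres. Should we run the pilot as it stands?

Your design removes several of my first worries. Endotoxin is excluded, length is matched, the vehicle group covers albumin and aspiration, and the slides are coded. Eight mice per group should reveal large differences, and 24 hours is reasonable for an acute granulocyte response. Equal numbers will mean unequal masses, but that is a legitimate comparison if your question is potency per fibre.

What I keep coming back to is whether lavage will sample the three responses equally well. It works best when material spreads through the alveoli and the recruited cells lie free in the airspaces. Fibres 20 µm long are difficult for mouse macrophages to engulf and can lodge around terminal bronchioles and alveolar ducts. Cells that adhere to those deposits, or gather in the surrounding tissue, may not wash out. If that happened equally with all three materials, your ranking would survive. But nickel wires are dense and ferromagnetic, and they may clump and settle in the lung quite differently from the mineral fibres, even when given in albumin. They could then cause intense focal inflammation with only a modest lavage count.

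Would protein and lactate dehydrogenase catch that? They might, but they come from the same fluid, so a poorly washed or plugged region would be underrepresented in all three measurements. Additional mice would only make a biased ranking more precise. I can't say that the nanowires will behave this way, and dissolved nickel could instead drive a strong airspace response. My concern is that a low count would be ambiguous, and you would cancel two years of work on it. Looking at the tissue would help separate little inflammation from poorly recovered inflammation, and it needs no extra animals.

I would run the pilot with that one change. After lavage, have the lungs inflation-fixed and coded sections scored for retained granulocytes and inflammatory foci around the deposits. Agree beforehand that the project decision uses both compartments, so that low lavage counts with marked tissue inflammation leave the ranking unresolved and do not end the project. I'm fairly confident this is worth the cost, though I wouldn't predict which fibre will come first.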